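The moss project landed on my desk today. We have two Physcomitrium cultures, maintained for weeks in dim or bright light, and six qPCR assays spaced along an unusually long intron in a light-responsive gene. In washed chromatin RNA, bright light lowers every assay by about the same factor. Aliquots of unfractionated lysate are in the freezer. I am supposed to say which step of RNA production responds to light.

I should tile total RNA too, then fit both bright/dim profiles with S(x) = F[(L − x)/v + 1/ks + fx/kd]. F is initiation, L intron length, x position, v elongation speed (constrained separately), ks processing rate and kd lariat decay speed. Retention, f, is 1 in total RNA and fitted for chromatin.

Though evidence is limited, lingering lariats may fill in chromatin's 3' signal, disguising faster splicing as reduced initiation. I will inspect the calibrated dim-light total profile first. If it climbs, a climbing total ratio suggests faster splicing. If it falls, decay outruns elongation, and that same ratio suggests slower splicing.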